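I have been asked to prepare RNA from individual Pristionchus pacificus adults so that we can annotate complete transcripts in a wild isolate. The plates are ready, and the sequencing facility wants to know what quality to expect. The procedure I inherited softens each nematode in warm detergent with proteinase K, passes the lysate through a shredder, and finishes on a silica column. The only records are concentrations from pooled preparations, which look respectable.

Those concentrations cannot tell me whether the transcripts are whole, because fragments register too. The softening worries me. In C. elegans it can substantially degrade RNA even when shearing and purification follow, whereas bead milling alone recovers about as much RNA essentially intact. Broken transcripts would cost me the 5′ ends I need to annotate.

I will therefore drop the incubation entirely. My starting conditions will be a washed animal, a 5 mm RNase-free steel bead, and 350 µL of RLT with 1% beta-mercaptoethanol, milled straight away at room temperature. I will use two 2-minute runs at 20–30 Hz, turning the rack between them. After a 3-minute full-speed spin, the supernatant gets one volume of 70% ethanol and goes onto an RNeasy column.

I cannot assume this transfers to another species. First I need triplicate pools of roughly 30 animals, checked by fluorometry and capillary electrophoresis, with a target RNA Quality Number of 8 or more. Surviving carcasses would call for longer milling or smaller beads. I will tell the facility that individuals must be judged by cDNA length and gene-body coverage.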